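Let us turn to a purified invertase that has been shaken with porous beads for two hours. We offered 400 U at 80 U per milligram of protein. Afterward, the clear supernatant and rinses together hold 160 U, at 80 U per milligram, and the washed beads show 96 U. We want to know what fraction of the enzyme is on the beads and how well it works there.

Can we count the missing activity as bound? That goes wrong when shaking with a carrier inactivates enzyme that stays dissolved, which can happen even if a carrier-free control is stable. The unbound enzyme then shows fewer units per milligram, and we must base both answers on protein depletion. But ours started at 80 U per milligram and finished there, so the ordinary activity calculation holds. The yield is (400 − 160)/400, or 60%. The effectiveness is the 96 U observed divided by the 240 U bound, or 40%.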